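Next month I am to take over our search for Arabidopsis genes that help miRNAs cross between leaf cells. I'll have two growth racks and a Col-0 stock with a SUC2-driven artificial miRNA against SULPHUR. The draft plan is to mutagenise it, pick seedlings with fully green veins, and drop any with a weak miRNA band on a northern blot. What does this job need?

Both filters could cost me real mutants. Demanding green veins would miss *pmr5* and *pmr6*, whose halos shrink but stay clear despite defective movement. I need the miRNA made in the epidermis, under ATML1, and I should hunt for bleached blades that turn partly green.

A faint band won't justify dropping anything either, since poor movement can accompany low abundance. I'll first divide mesophyll miRNA by epidermal miRNA and save candidates that fall below the parent on that measure. My first task is therefore to make the ATML1 line.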